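When a signal survives sabotage, what is producing it? In brain slices, currents used to measure dopamine release partly persist after that release is impaired, because neighbouring norepinephrine fibres activate the same receptors. The damage looks smaller than it is.

Blood stem cells, meanwhile, shrug off certain signalling inhibitors in one medium but not another. Inflammatory molecules possibly replace the blocked signal, although drug binding remains an alternative. Either measurement can conceal a second contributor.

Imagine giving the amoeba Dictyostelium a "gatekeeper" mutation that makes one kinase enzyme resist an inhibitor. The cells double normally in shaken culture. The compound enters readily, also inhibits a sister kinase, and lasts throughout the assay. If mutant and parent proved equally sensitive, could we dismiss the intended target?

Doubling, like those currents, doesn't identify its source. Gatekeeper mutations can halve an enzyme's activity, and the sister kinase might contribute what is missing. Unlike the spared nerve fibres, it is itself under attack, so greater reliance on it could cancel or reverse resistance. This apparently happens with one malaria kinase, which is reason to check before dismissing anything.

Measure how well each enzyme version phosphorylates a separate substrate. Then test both strains with a selective inhibitor of the sister, and with a second target inhibitor that spares it and that the mutant enzyme resists. Extra sensitivity to the first, but not to the second or an unrelated drug, would suggest a confounded comparison.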